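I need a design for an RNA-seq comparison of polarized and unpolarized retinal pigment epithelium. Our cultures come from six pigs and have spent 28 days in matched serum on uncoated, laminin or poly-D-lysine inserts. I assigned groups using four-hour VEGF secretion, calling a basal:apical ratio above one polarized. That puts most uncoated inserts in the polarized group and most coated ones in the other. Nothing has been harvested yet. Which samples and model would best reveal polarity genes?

Verify the group labels before paying for libraries. Coated cultures can have normal membrane polarity while showing equal or apically biased VEGF at four hours. Your present contrast could therefore return coating-response genes under the name of polarity.

First, halve each membrane, preserving one half for RNA and fixing the other. Cut 10 µm frozen cross-sections from the fixed half and stain bestrophin-1 and nuclei. Calculate fluorescence density, meaning summed intensity divided by signal area, for the basolateral and apical sides. Basolateral density divided by apical density gives the polarity index, with values over one showing correct localization.

Next, rank the conditions by that index across pigs. If all are similarly polarized, you have no unpolarized group, and this material supports a coating comparison instead.

If the index does vary, sequence samples spanning its range and fit expression against pig, coating and index. You will need variation within coatings to separate polarity from substrate. Keep VEGF in the sample sheet as supporting information, without letting it assign groups.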